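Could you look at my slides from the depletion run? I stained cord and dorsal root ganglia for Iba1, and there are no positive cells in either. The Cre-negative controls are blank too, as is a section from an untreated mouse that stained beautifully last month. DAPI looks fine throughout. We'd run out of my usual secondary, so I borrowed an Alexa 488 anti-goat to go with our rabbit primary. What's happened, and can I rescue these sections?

The secondary is the problem. An anti-goat antibody won't recognise your rabbit primary, which explains why even the untreated control is blank. The sections are very likely rescuable, although they tell you nothing about depletion yet.

1. Soak the coverslips off in PBS, removing any nail varnish first and letting them slide away without prising. Hardened mountant may need an overnight soak.
2. Wash three times in PBS, then block for an hour in 5% donkey serum with 0.3% Triton.
3. Reapply rabbit anti-Iba1 overnight at 4°C at your usual dilution. The original primary is probably still bound, but this is cheap insurance.
4. Wash, then add donkey anti-rabbit at 1:500 for one to two hours at room temperature. Avoid goat-raised secondaries and goat serum, since any leftover anti-goat could bind them. Alexa 568 or 647 is best, as it avoids both residual 488 and the YFP carried by one common CX3CR1-CreER line.
5. Wash, repeat the DAPI and remount.

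Try the untreated section and one Cre-negative slide first. If ramified microglia appear, process the rest together. If they stay blank, stain a fresh control section with a new aliquot of primary, and if that works, use spare sections for the experiment. Meanwhile, keep the slides at 4°C in the dark and don't let uncovered tissue dry.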